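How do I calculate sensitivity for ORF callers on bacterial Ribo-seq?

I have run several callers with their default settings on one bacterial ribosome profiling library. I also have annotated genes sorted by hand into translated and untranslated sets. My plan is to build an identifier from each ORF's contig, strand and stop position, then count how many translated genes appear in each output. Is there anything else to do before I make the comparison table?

Some callers developed for eukaryotes, including Ribo-TISH and PRICE, often return only a small internal portion of a bacterial gene. Weak three-nucleotide periodicity may be part of the reason. A call spanning just the last 20 codons of a 400-codon gene would get the same identifier as that gene, so your table would record a success with 95% of the protein missing.

The most important change is to make length part of the match. Export coding regions as stranded BED files and run this for every caller:

```
for t in 0.01 0.7 0.9; do
  bedtools intersect -u -s -f "$t" -r -a positives.bed -b orfs.bed | wc -l
done
```

This counts a gene once (`-u`) if one call on its strand (`-s`) covers the stated fraction of it (`-f`), and it covers that fraction of the call (`-r`). Divide each count by the number of translated genes.

Give all three sensitivities their own columns, treating 70% as the headline. The 1% column tells you whether anything was called at the locus, and the 90% column demands nearly the right length.

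Next, read across each row. Callers that predict whole ORFs change little, whereas one that mostly predicts fragments can look around ten times better at 1% than at 70%. Where you see a large gap, load the lost genes into a genome browser to distinguish truncated calls from overlapping neighbors.

Overlap ignores frame, so keep your stop identifier as an additional condition if frame matters. Then put the untranslated set through the same rule and report the proportion without a match as specificity. Predictions outside your labels should count as neither right nor wrong.

Bear in mind that 70% is a working convention, and that the objection to stop matching rests on geometry rather than direct measurement. You can check it by comparing your identifier counts with the 70% counts. Neither score verifies exact starts or real internal ORFs.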